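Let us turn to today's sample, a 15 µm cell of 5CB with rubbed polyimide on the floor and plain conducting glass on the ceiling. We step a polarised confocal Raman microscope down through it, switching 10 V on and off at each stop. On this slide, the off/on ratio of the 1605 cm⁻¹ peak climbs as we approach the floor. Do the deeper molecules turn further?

Notice that the deeper measurements look through more liquid crystal, whose refractive index we are switching. The focus therefore shifts and distorts differently at each stop, and that alone could produce most of this climb, however convincing the anchoring explanation sounds. So take the polarisation-insensitive 625 cm⁻¹ band, which comes from the same volume, and divide the 1605 cm⁻¹ intensity by it in every spectrum. Then form your off/on ratios. If the profile flattens, the climb was optical. Only a slope that outlasts this division, beyond the noise, supports different reorientation.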